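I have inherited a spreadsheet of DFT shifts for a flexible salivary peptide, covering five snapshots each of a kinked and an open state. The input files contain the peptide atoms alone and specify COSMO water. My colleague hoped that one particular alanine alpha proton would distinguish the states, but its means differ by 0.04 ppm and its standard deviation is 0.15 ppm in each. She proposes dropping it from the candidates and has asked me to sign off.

Before I agree, is there any reason to distrust that spread? I would question it if each snapshot had brought along its own shell of simulated waters. With so few frames, random water placement can drown a real conformational difference, and recalculating in continuum solvent would be the remedy. These inputs contain no water molecules, though, and all use the same continuum. The variation comes from the peptide geometries themselves, so I can read the table at face value.

Separation is the difference in means divided by the pooled standard deviation. Here that is 0.04/0.15, or about 0.27. I would need more than 3.29 to get below 10% overlap between Gaussians of equal width. This proton is nowhere close, and I see no reason to rerun the jobs.

I'll tell her to drop it and score the remaining nuclei the same way, including the other alpha protons. Such calculations have had mixed success across labs, so I'll put the same frames through SPARTA+ as a quick check on whichever candidates we keep.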